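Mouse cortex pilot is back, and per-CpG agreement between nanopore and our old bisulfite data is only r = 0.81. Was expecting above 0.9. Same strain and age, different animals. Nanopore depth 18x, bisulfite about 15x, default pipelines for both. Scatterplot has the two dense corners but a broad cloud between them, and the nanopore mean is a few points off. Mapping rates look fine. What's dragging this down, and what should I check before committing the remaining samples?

My best bet is sampling noise, with 5hmC handling explaining the shifted mean. At 15 to 18 reads, a half-methylated CpG has a standard error of 12 to 13 points in each dataset, which produces just that cloud. Around 0.9 is roughly the ceiling at these depths, and different animals lower it further. Default outputs also usually keep the two strands separate, halving the depth per row, so merge them with --combine-strands in modkit and coverage2cytosine --merge_CpG in Bismark.

Cortex is rich in 5hmC, which bisulfite counts as methylated while nanopore reports it separately. If your nanopore mean is the lower one, this is the likely reason. Rerun the pileup with --combine-mods to compare 5mC plus 5hmC against bisulfite, and basecall again with a 5mC/5hmC model if necessary.

Next comes bias in the old data, since incomplete conversion and PCR bias both tend to inflate bisulfite methylation. Look at the M-bias plots and any lambda spike-in, which should show over 99% conversion. Don't judge conversion by overall non-CpG methylation, because neurons have plenty of the real thing. Finally, different dissections change the ratio of neurons to glia, which would show as disagreement concentrated at cell-type-specific regions.

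To separate these quickly, merge strands and modifications, confirm that the coordinates match (bedMethyl is zero-based and Bismark coverage files are one-based), and recalculate r at minimum depths of 5, 10 and 20 in both datasets, dropping extreme-depth sites. Then compare pooled counts over CpG islands and promoters. If r climbs with depth and reaches about 0.95 over those regions, it's noise and I'd commit the remaining samples. If you have two old bisulfite animals, their correlation with each other is a particularly useful benchmark.

Comparing shared sites hides any lost to modkit's confidence filter. Depending on the model, these can cluster in islands and may be mostly unmethylated, raising the mean of what remains. Inside and outside islands, count the fraction of sites that reach five calls only when failed calls (column 16) are added to valid ones (column 10), and look at their bisulfite values. If the loss matters, test a looser threshold or another caller against bisulfite, since extra depth may rescue few.

If regional agreement stays poor, run EM-seq or bisulfite on leftover DNA from the pilot animal to separate method from biology. For the main study, 18x is fine for regions, but aim for 30x or more if single CpGs matter.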